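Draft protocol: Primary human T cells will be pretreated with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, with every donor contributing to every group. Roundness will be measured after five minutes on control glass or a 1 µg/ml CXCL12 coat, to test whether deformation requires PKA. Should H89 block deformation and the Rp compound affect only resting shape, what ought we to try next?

Comments: Donor variation is the familiar suspect, but all comparisons are within donors. More telling would be a competitive drug whose effect vanishes on activation. Cells that answer a stimulus by making more of the competing molecule can escape a previously adequate dose.

In the CEM line, CXCL12 raises cAMP despite Gi coupling, partly through calcium, and probably defeats the antagonist this way, since three- to fourfold less chemokine restores inhibition. In primary cells this is only a suspicion, but ignoring it risks dismissing PKA falsely. Weaken the stimulus before investigating H89's other targets.

1. Keep the antagonist at 200 µM for 30 minutes and titrate the coat through 0.3 µg/ml, retaining a clear vehicle response.
2. Calculate changes from each treatment's resting roundness.
3. Image cAMP and PKA biosensors every ten seconds after adding soluble CXCL12, titrated separately. If competition is responsible, cAMP should rise and PKA should escape inhibition at the high dose.
4. Turn to other kinases if deformation persists with PKA demonstrably suppressed.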